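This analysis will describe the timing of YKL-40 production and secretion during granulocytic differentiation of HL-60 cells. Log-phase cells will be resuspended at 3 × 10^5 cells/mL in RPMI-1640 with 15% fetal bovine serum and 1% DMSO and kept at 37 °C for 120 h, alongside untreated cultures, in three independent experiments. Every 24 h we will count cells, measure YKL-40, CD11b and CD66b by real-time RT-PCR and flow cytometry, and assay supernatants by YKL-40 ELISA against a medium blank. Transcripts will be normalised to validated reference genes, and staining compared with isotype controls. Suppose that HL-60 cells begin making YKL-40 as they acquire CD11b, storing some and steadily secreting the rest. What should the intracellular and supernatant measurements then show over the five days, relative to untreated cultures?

My first concern is whether five days in DMSO could kill enough cells to mimic secretion through leakage. For that to explain the result, substantial death would have to accompany the earliest rise in supernatant YKL-40. But 1% is at the mild end of standard HL-60 differentiation conditions, and most cells should stay viable while their division slows. Some mature cells may die late, but leakage would not explain rising transcripts and stronger staining in intact cells.

I also wonder about cell density. Untreated cultures will probably grow faster and become crowded by days three to four, making the last comparisons less clean. That could distort the size of the difference, but is unlikely to hide induction from a low baseline. The daily counts let me relate each increment in secreted protein to the average cell number over that interval.

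I therefore expect intracellular YKL-40, measured in permeabilised cells, to rise above untreated levels alongside CD11b, roughly over days one to three, with its transcript rising at the same time or slightly earlier. Staining should then keep climbing or level off as secretion balances synthesis. Blank-corrected supernatant YKL-40 should become clearly elevated at about the same time or a little later, then accumulate to its highest value at 120 h, even if the intracellular pool plateaus. Untreated cultures should remain low on both measures, with perhaps slight accumulation from basal secretion or spontaneous differentiation.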